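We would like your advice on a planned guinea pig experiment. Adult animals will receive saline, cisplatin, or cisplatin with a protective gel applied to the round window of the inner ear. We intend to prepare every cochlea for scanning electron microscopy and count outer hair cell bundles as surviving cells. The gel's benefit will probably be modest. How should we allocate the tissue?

Reserve a few cochleae per group for fluorescence, because scanning shows only the surface. In explants from newborn CD-1 mice, cisplatin leaves approaching one outer hair cell in ten with a bundle but no detectable body. Should adult guinea pigs share this, which remains uncertain, your benefit could be distorted. Label the reserved tissue with phalloidin, a myosin VIIa body stain and a nuclear dye, and focus downward to score bundles lacking bodies. Proceed with scanning if those fractions are similar or negligible beside the benefit. Otherwise, try fluorescence counts requiring both structures in all groups.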